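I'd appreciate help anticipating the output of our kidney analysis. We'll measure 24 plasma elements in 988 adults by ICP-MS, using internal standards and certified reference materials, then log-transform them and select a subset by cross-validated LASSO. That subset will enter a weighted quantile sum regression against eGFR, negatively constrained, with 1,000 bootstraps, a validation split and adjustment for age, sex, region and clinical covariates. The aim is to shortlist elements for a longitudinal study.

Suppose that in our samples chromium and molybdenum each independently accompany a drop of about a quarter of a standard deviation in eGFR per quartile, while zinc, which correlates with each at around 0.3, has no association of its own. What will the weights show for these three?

Weighted quantile sum regression combines quartile scores into one index, using non-negative weights that sum to one and are averaged across bootstraps. Each weight reflects an element's share of the association in the chosen direction, given the others.

Strongly correlated elements can trade weight, but a correlation of 0.3 means only about 9% shared variance, leaving ample information to separate zinc from the other two. Even with roughly 400 people in the training split, a quarter of a standard deviation per quartile is around five standard errors, so both real signals should be clear.

Chromium and molybdenum should therefore both survive LASSO and carry large, broadly similar weights, perhaps 0.35 to 0.5 each if no other element contributes much. Zinc may show a weak inverse association when examined alone, but it will either be dropped by LASSO or receive a weight near zero, probably a few hundredths. The index should be negatively associated with eGFR in the validation split, putting chromium and molybdenum on your shortlist and leaving zinc off.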